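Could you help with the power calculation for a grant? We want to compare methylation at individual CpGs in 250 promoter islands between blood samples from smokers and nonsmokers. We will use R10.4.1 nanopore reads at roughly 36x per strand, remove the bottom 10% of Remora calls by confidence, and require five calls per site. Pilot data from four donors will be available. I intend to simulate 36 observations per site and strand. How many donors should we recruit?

Settle the observations per site first, because 36 will overstate your power. Confidence filtering removes island calls disproportionately, so some targets will fall below five despite ample mean coverage.

In the pilot, fix the threshold genome-wide and tabulate total and passing calls per site, treating strands as you will in the final analysis. For your islands and each other genomic context, count sites that reach five before filtering but not after. List those already below five separately. Flag survivors that lose a larger share of calls than the genome does, since methylated classifications are less precise at such sites in CpG-rich promoters.

If few targets are lost or flagged, keep the pipeline and state the loss in the grant. If many are, call the pilot again with Rockfish, which keeps every call. It needs a substantial computing budget and suits you only if you needn't separate 5mC from 5hmC.

Then simulate with your effect size, between-donor variation and the usable calls at each target. Recruit the number that this simulation gives.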